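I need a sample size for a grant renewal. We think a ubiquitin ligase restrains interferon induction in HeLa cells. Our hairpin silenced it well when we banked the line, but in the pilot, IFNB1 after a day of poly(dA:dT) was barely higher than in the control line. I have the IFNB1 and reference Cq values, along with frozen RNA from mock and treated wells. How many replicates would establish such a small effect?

A transcript silenced by shRNA can return, partly or fully, during a day of stimulation, even while its level in control cells holds steady. Your small effect could therefore reflect a small remaining knockdown, which extra replicates would never repair. Settle that before calculating power.

1. Assay the ligase in the pilot RNA from both lines under both treatments.
2. Take ΔCq as ligase Cq minus reference Cq. For each treatment, calculate R = 2^−(ΔCq_knockdown − ΔCq_control), the fraction remaining.
3. Test the hairpin-by-treatment interaction on ΔCq, and plot everything against mock controls to see which line shifted.
4. If R climbs substantially, budget for a new pilot using a knockout, and size the main experiment from that.
5. If R stays low and the protein remains depleted, use the pilot's variation between experiments to power the IFNB1 interaction for the smallest effect you care about.

The evidence for such recovery is narrow and concerns mRNA only, so blot stimulated cells too. Recovery would make your pilot inconclusive, without proving that a larger effect exists.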